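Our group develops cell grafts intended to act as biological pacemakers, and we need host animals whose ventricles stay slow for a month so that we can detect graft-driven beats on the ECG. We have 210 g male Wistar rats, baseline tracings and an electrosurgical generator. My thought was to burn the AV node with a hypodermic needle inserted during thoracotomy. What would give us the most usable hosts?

Burn the node from the surface with a smooth, rounded wire 0.8 mm across, and insert nothing. A live needle bonds to the muscle and tears it on removal, so many hosts would bleed to death. Keep the wire slim, as a 2 mm end generally meets the aorta and is fatal too.

In the anesthetized, ventilated rat, go between the right third and fourth ribs and move the auricle with a pointed swab. Set the wire gently between the aortic root fat pad and the aorta, sparing the vessel. Use 20 W in coagulation mode for 5 seconds. Should conduction persist after a minute, try once more. Observe closely for two hours, then verify dissociation on five-minute ECGs before grafting.

Keep ungrafted controls and record them at one, two and four weeks, because recovered conduction could be mistaken for a working graft. These settings come from Sprague-Dawley males, and reports from other groups are inconsistent. Try a small batch of Wistars first, and calculate your yield with deaths included.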